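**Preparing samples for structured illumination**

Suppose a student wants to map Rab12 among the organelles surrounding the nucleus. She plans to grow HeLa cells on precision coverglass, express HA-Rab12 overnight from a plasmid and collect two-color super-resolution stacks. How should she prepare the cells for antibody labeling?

Immediate aldehyde fixation is customary, but it retains soluble protein, and the resulting Rab12 haze probably conceals a Golgi-bound fraction. Removing the cytosol first yields a Golgi pattern. Treat unfixed cells for 5 minutes on ice with 40 µg/mL digitonin in buffer (110 mM potassium acetate, 2 mM magnesium acetate, 20 mM HEPES, pH 7.2). Rinse in plain buffer, then fix. Since findings vary among laboratories, the student should label a Golgi marker as well and compare extracted with directly fixed cells before collecting her stacks.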